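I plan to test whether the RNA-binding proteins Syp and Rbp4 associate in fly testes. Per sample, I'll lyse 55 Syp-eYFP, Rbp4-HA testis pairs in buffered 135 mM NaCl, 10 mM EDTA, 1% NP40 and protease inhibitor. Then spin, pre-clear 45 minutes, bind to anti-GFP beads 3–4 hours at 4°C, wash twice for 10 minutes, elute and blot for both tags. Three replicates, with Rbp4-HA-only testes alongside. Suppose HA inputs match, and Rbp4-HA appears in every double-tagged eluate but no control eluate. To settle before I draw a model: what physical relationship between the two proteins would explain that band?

The obvious reading is that Syp and Rbp4 share a protein complex, since the clean control excludes Rbp4-HA simply sticking to the beads. However, both bind RNA, and my lysate gets no RNase. EDTA dissociates ribosomes but leaves many protein–RNA contacts intact, so proteins sitting separately on one transcript could give the same reproducible band.

I'll split lysates with and without RNase, confirm digestion, and compare HA relative to recovered Syp-eYFP. Loss would indicate RNA dependence, while persistence would favour a protein link, possibly through another partner. For now, the band shows association in lysate, and I cannot distinguish direct contact, a protein bridge or shared RNA.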